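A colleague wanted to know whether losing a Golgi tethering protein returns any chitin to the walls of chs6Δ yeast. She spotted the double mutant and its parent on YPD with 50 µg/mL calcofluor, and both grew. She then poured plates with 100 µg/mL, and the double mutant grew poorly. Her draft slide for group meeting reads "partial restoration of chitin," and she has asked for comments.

Calcofluor sensitivity depends on the medium and on other cell defects as well as on chitin. Neither plate therefore settles this: YPD can conceal partial restoration at 50 µg/mL and inhibit unrestored trafficking mutants at 100 µg/mL. She should repeat the spotting at 50 µg/mL on synthetic complete agar, with 70 mM potassium phosphate, pH 7.0, to keep the dye dissolved. Reportedly higher chitin synthesis there may expose weak suppression. Because evidence is sparse, she should include a known weak suppressor and dye-free plates, then measure chitin before claiming restoration.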